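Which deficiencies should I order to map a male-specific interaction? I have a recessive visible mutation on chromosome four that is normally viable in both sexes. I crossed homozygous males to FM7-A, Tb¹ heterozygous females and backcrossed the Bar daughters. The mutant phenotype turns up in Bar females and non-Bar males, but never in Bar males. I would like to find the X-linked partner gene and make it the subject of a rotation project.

Counts like yours are produced by the structure of FM7-A, with no interaction required. This balancer is split between two chromosomes. One carries Bar and Tubby, and the other is a complete, unmarked fourth joined to the rDNA and some 25–30 genes from the X tip. Any fly homozygous for your mutation lacks the second piece. Bar females and non-Bar males have a normal X to supply the tip, but Bar males have none and die. The usual expectation of one half mutant sons does not apply to them.

Hold the order and do two controls. First, repeat both generations with an unrelated recessive fourth-chromosome marker. Marked Bar sons should again be essentially absent, although marked Bar daughters appear. Second, repeat them with your mutation and FM7c from an independent stock. About half the balancer sons should now be mutant, allowing for the mutation's own viability.

If both predictions hold, these counts give you no partner gene to map. The translocation's exact breakpoints are uncertain, but neither control depends on knowing them.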